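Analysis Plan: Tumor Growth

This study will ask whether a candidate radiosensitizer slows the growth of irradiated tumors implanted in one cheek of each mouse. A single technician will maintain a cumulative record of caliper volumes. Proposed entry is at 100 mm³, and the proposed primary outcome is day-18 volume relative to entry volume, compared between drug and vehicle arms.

Unverified caliper baselines will not be used as denominators. In irradiated P029 buccal tumors read serially by one person aware of previous values, 100 mm³ often represents almost no CT-visible tumor, and measured changes are roughly 60% of those on CT. Because generalization to other settings is unconfirmed, a qualification step will precede enrollment.

Sham-implanted mice given injection vehicle will be shuffled with entry-stage mice. An assessor masked to implantation and prior measurements will read each cheek in two separately shuffled rounds, assigning zero when no tumor is palpable.

If the groups separate reproducibly, masked readings may determine entry, with imaging verification before fold-change is calculated. If they overlap, randomization and fold-change will use cone-beam CT with automated left-right comparison, without presuming a gain in precision. Segmentations will be reviewed for failure.

If imaging is unavailable, fold-change will be dropped. Should the groups also overlap, we will randomize on a fixed post-implantation day, a fallback of undetermined benefit, and compare absolute day-18 volumes, noting that large tumors read low. The applicable route will be fixed before treatment begins.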